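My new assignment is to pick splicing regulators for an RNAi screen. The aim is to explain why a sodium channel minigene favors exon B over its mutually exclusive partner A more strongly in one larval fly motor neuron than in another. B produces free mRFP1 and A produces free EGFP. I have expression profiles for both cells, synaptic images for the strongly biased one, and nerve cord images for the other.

There may be no difference to explain. Soluble reporters can skew further toward the majority exon at synapses than in cell bodies, although that is known for just one gene. Before ordering stocks, I will image both neurons in both places and compare matching compartments.

I also need the opposite color assignment. Multiplying the two constructs' measured B/A ratios and taking the square root calibrates each compartment. A synaptic shift tied to the exon will point the same way in both, while a fluorophore effect will flip. I will screen only if the neurons still differ at matched locations.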